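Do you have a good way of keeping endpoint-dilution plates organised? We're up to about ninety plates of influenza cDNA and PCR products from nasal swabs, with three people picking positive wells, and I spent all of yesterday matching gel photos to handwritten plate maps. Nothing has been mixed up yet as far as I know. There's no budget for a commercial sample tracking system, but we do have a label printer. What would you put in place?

I would give every plate a unique printed ID and make one shared spreadsheet the only record, with that ID visible in every gel photo. It should take about an afternoon to set up.

1. Number plates sequentially, such as P0001, and never reuse a number. Print the ID, date and a barcode if possible on freezer-grade labels, and stick them on the skirt, since lids and seals get swapped.
2. Keep a Plates tab with one row per plate, recording sample, cDNA batch, dilution, segment, parent plate, operator and freezer position. Use a Picks tab with one row per positive well, recording picker, destination and sequencing result.
3. Use one standard layout with fixed control wells, and keep the same well positions between first and second round PCR. Most plate maps then become unnecessary.
4. Load gels in one fixed order, with an asymmetric ladder position to show orientation. Multichannel pipettes often interleave rows, so make a lane-to-well template once and overlay it on each image.
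5. Photograph each gel with a spare plate label in the frame, save it as something like P0042_gel1, and link it to the plate's row immediately.
6. Have one person own each plate through scoring and picking. They enter the positives first, then pick from a printed grid placed under the plate. A formula can flag plates above about 30% positive, where multiple templates become a concern.
7. Name tubes and sequencing submissions by source, such as P0042_C07, so every trace leads back to its well.

For the existing ninety, enter yesterday's matches while they are fresh, photograph the handwritten maps, and label plates as you next handle them, starting with those still in use. Wipe off frost first or the labels will lift.

As a check on past work, put the sequences you already have into a tree. Any that cluster with another swab's sequences deserve a look, although linked cases can be identical.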